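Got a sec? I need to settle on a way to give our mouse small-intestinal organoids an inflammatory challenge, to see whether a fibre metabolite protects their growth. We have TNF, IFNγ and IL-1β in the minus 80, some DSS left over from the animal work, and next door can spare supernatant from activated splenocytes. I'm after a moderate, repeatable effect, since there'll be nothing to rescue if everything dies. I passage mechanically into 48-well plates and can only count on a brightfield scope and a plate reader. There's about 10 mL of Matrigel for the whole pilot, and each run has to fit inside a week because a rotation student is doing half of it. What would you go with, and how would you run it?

I'd use IFNγ on established organoids, since it acts directly on the epithelium and can be titrated to a partial effect. TNF alone is often mild in wild-type cultures, IL-1β is unreliable, DSS mainly models chemical injury, and splenocyte supernatant varies between batches.

Spend the first week finding the dose. On Monday, seed about 100 fragments per 20 µL dome from one pooled suspension, with 250 µL ENR. Let them recover until Wednesday, because even low-dose IFNγ can stop freshly broken fragments establishing, which confuses splitting injury with an effect on growth. Then image and add mouse IFNγ at 0, 0.1, 0.3, 1, 3 or 10 ng/mL, with four wells each. Read out on Friday and choose the dose that cuts growth by 30 to 50% with most organoids intact. If the effect is too weak, extend to 72 hours or add 10 ng/mL TNF.

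Titrate the metabolite alone that same week. If it's butyrate, try 0.1 to 1 mM, since millimolar levels can suppress proliferation themselves. Then do three independent runs of vehicle, metabolite, IFNγ and both, using two tolerated metabolite doses added on Tuesday and renewed with the challenge. That's 24 wells and about 0.5 mL of Matrigel per run, leaving plenty for repeats.

Make your main readout the change in organoid area from Wednesday to Friday in the same fields, and score the fraction that are dark or collapsed. Follow with resazurin for two to four hours, including cell-free domes as blanks. Treat that as supporting evidence, since the metabolite may alter metabolism without changing growth. Protection means IFNγ causes a smaller proportional loss with the metabolite than without it, with each run counting as one replicate.

For consistency, make single-use IFNγ aliquots with 0.1% BSA and fill the outer wells with PBS. Have one person do all the seeding and the other score coded images, so that sharing the work doesn't add variation.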